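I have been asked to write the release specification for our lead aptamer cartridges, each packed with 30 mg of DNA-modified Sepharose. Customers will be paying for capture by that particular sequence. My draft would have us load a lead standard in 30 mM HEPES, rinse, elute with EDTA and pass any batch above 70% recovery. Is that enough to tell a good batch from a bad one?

First I must change the medium to 5 mM MgCl₂ alone, pH 6.0, at 4 °C for conditioning, loading and five 1 mL washes. In HEPES, control DNA retains lead too, so the wrong sequence could pass. If magnesium fills nonspecific sites, that would explain its benefit. I'll elute at room temperature with three 250 µL portions of 1 mM EDTA, pausing seven minutes each. Copper accompanies lead, so it cannot count against a batch. Release will require at least 70% lead recovery, with cadmium, cobalt and a poly-T cartridge's lead recovery each below 15%.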